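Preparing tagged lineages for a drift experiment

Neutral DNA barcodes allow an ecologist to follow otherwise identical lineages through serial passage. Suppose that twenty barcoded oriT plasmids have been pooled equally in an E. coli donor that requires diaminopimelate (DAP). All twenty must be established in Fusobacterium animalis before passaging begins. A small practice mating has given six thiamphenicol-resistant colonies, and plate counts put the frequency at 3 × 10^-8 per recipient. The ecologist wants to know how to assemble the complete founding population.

Most people would first heat-shock the recipient, since this aids conjugation in some other bacteria. Useful stresses differ between organisms, however. In F. animalis, do not count on any gain from 15 minutes at 42°C. Begin with ethanol, which can raise efficiency roughly fourfold.

Even then, transfer is rare, so calculate the scale. Recovering k equally abundant constructs with 95% probability takes about k × ln(20k) independent transconjugants. Twenty barcodes require about 120. Dividing by the measured frequency gives four billion untreated recipients. Add a margin for uneven pooling and sibling colonies.

Grow the donor for about 9 hours. Grow the recipient anaerobically for about 6 hours in tryptic soy broth containing 5 µg/mL hemin and 1 µg/mL menadione. Collect each at 3,500 × g for 5 minutes and wash in antibiotic-free growth medium.

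Now hold the recipient alone in 12% (vol/vol) ethanol for 15 minutes, and wash it again so that the donor is never exposed. Combine the partners in 1 mL of supplemented broth and pellet at 1,500 × g for 5 minutes. Spot them on Columbia agar with hemin, menadione and 300 µM DAP. After 18 to 20 hours of anaerobic mating at 37°C, select anaerobically on DAP-free agar with 5 µg/mL thiamphenicol. Genotype colonies to account for every barcode.

The evidence for ethanol is limited to one strain, its mechanism is unknown, and other heat regimens might work. Verify the benefit by splitting several independent cultures into treated and untreated portions, adding a heated portion for an untested strain. Count viable recipients before and after treatment. Compare total transconjugants as well as frequency, since killing recipients can inflate the latter. Lower the dose or time if survival is poor, and adopt the donor-to-recipient ratio that gives the most transconjugants.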